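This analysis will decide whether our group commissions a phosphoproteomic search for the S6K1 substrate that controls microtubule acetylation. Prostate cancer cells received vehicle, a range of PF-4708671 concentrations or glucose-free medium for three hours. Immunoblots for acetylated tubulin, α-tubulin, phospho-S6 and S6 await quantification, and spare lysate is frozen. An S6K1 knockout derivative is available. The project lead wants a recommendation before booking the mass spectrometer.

A quick reading would take reduced acetylation under the inhibitor as proof that a substrate exists. We expect a reduction even if catalysis is irrelevant. PF-4708671 drives up Thr389 phosphorylation on the kinase it blocks, which may deplete a dephosphorylated form that promotes acetylation. Glucose withdrawal lowers that phosphorylation and should raise acetylation.

1. We will express acetylated tubulin per unit of α-tubulin relative to vehicle. The expected decline has little independent support, so we will verify it here.
2. We will probe the spare lysate for phospho-Thr389 and total S6K1, using phospho-S6 over S6 to confirm inhibition. If Thr389 phosphorylation rises, the drug has changed two properties at once and cannot distinguish between them.
3. We will treat the knockout cells, where a further decline would point to another target.
4. We will restore wild-type, kinase-dead, T389A or T389E S6K1 at comparable levels.

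We will recommend the search if wild-type protein rescues acetylation and kinase-dead protein fails. Rescue by kinase-dead and T389A, but not T389E, would instead favor studying binding partners and location. Neither outcome is assumed.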